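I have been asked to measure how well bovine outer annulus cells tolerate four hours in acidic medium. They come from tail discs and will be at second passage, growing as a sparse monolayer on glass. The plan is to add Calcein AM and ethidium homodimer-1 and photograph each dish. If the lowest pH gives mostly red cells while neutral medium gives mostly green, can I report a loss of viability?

Bovine outer annulus makes me pause, because pieces of that tissue read almost entirely dead when stained directly, even when healthy. Most of their living cells never turn green, which is why tissue pieces get collagenase beforehand.

My cells, though, will be spread thinly on glass. They have no dense disc matrix around them to hold back the dye, and no overlying cells to use it up first. Each one is bathed in the staining solution. Whichever of those explains the trouble in tissue, it has no way to operate in these dishes.

So this is an ordinary cultured-cell assay. I will replace the test media with the usual staining solution, incubate as we do for any monolayer, and photograph all dishes at the same settings. For each dish I will work out 100 × green/(green + red).

Mostly red cells at low pH beside mostly green cells at neutral pH would mean that the acid exposure killed cells. I will stain directly and report that difference as lost viability.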